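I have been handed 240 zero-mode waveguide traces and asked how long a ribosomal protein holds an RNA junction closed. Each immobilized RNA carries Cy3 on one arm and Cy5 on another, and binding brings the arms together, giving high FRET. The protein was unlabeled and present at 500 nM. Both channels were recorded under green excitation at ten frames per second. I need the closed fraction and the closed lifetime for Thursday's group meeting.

These traces arise because closing the junction transfers energy from donor to acceptor, so the donor intensity D falls as the acceptor intensity A rises. Before I threshold their ratio, I should ask whether anything else could raise A.

In waveguides, acceptor-labeled protein can stick to the surface and add a wandering signal, even under green light alone. That raises apparent efficiency without lowering the donor and creates false events. In that case I would require a donor drop by calculating A × (D − D0)², with D0 the molecule's unbound donor level, and setting one threshold per trace.

But this protein has no dye. Both fluorophores are on the RNA, so protein on the walls adds no Cy5 signal. Ordinary FRET efficiency will do, and my plan is as follows.

1. I will subtract background from both channels and correct for donor bleed-through.
2. I will keep wells with one donor and one acceptor, exclude blinks, and end each trace when either dye bleaches. A dark acceptor would otherwise look like an open junction.
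3. I will calculate E = A/(A + D) for every remaining frame.
4. I will locate the open and closed levels in these data, since aluminum can quench Cy5 and values measured on glass may not carry over.
5. I will put the cutoff midway between those levels and call frames above it closed.
6. I will overlay the calls on both channels to confirm that transitions coincide with opposing steps.
7. I will divide closed frames by valid frames to get the closed fraction. For the lifetime, I will fit the closed dwell times, treating those cut short by bleaching or the end of the movie as censored.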